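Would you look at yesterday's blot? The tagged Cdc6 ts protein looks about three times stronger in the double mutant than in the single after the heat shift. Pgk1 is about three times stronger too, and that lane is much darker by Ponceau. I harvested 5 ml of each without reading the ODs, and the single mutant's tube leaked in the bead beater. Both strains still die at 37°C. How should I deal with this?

This looks like unequal loading. Cdc6 and Pgk1 both rose threefold and the Ponceau agrees, so the blot gives no evidence that the double mutant has more Cdc6. The leak and unmatched harvests easily explain it.

Repeat with fresh log-phase cultures, reading the ODs and collecting equal amounts, say 5 OD units, before and after the shift. Use screw-cap tubes with O-rings, and keep beads off the rim so they seal. Load equal protein, with a twofold dilution series of one sample to check that the signal is linear. Normalise to total protein or Pgk1, and check budding, since Cdc6 varies through the cell cycle.

If you only wanted to know whether the second mutation rescues growth at 37°C, it doesn't, and you can skip the repeat.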